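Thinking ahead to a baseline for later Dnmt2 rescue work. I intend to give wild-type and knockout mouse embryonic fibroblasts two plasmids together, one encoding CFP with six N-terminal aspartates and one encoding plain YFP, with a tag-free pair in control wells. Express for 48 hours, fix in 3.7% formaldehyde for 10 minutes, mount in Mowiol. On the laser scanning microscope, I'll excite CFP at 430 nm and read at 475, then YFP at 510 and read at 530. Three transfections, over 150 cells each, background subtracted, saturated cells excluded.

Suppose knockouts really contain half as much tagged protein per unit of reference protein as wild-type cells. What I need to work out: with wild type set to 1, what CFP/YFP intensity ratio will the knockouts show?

Two-colour ratio imaging works best on soluble fluorescent proteins in brightly expressing live cells. It assumes that each channel is proportional to the amount of its protein and that brightness per molecule is the same in the samples compared. Here the material is fixed, mounted fibroblasts, and one protein carries an acidic leader, so those assumptions need examining.

The first concern is brightness per molecule. Formaldehyde and mounting can dim CFP and YFP unequally, and YFP is sensitive to pH and chloride. However, both genotypes receive the same treatment, and the mountant largely replaces their intracellular ionic environments. The aspartates lie outside the barrel that shields the chromophore and are present in both lines. These factors cancel on normalisation to wild type. Hiding the effect would require a twofold, genotype-specific change in relative brightness, for which there is no likely cause.

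The second concern is proportionality. Fixed fibroblasts autofluoresce under 430 nm excitation, and subtracting a cell-free background leaves that contribution behind. As a rough illustration, a residue equal to 10% of the wild-type CFP signal would shift 0.50 to 0.60/1.10, or about 0.55. Clearly transfected cells should usually do better than that, and untransfected cells on the same coverslip supply the appropriate blank. Sequential excitation at these wavelengths gives little cross-talk, while energy transfer between separate soluble proteins is slight at ordinary expression levels.

The material therefore has the properties the method needs. With wild type set to 1, the knockouts should show a CFP/YFP ratio of about 0.5. The tag-free pair, normalised to its own wild-type value, should stay near 1 if the reduction depends on the aspartate leader.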